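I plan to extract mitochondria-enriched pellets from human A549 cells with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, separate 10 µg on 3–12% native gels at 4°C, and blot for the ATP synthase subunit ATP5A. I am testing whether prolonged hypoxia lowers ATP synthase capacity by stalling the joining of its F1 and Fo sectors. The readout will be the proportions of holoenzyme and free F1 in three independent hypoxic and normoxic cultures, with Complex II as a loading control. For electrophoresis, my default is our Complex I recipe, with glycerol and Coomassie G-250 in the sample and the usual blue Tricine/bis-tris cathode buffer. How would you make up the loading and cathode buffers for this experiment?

Your readout depends on free F1 having been free in the mitochondria, so what matters is whether anything after harvest can release it. Dodecyl maltoside can, but you have titrated and matched it. Unequal loading matters little for proportions within a lane, and you have Complex II to check it.

The Coomassie is harder to dismiss. It coats membrane proteins with negative charge and, together with detergent, can behave like a mild anionic detergent, detaching F1 from some ATP synthase. A recipe that preserves Complex I doesn't establish that this junction survives, and an ATP5A blot cannot readily distinguish detached F1 from F1 that never joined Fo.

Would identical handling cancel this out? Only if the enzyme were equally robust in both conditions. Prolonged hypoxia may alter its associated lipids or subunits, so fully assembled but more fragile enzyme could break up and mimic stalled assembly in all three replicates, with Complex II looking normal. Removing dye from the sample alone would leave that risk, because cathode dye runs through the gel. Dropping it altogether costs some sharpness, which a little deoxycholate and maltoside in the cathode buffer should largely recover, though these micelles are not guaranteed harmless either.

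I would therefore run high-resolution clear native gels, with no Coomassie in either buffer. Load samples in your extraction buffer with a final 5–10% glycerol and 0.01% Ponceau S. Make the cathode buffer 50 mM Tricine and 15 mM bis-tris, pH 7.0, with 0.05% sodium deoxycholate and 0.01% dodecyl maltoside. If hypoxia increases free F1, confirm that the difference persists with those two cathode detergents omitted before attributing it to stalled joining.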